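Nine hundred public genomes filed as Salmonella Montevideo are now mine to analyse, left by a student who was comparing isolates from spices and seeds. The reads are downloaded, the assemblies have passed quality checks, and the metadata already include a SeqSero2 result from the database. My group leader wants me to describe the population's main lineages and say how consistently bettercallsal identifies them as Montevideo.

I must run SeqSero2 myself on all nine hundred, even though that column is already filled. The same program can answer differently in my hands, and the differences may largely trace to one neighbouring serovar. Left in, that neighbour would pass for a Montevideo lineage that bettercallsal keeps missing, spoiling both answers at once.

Beside the old and new results I will record bettercallsal's call and SISTR's three calls. Pairwise agreement is simply matches over isolates compared. Multiple bettercallsal serovars together with SISTR warnings suggest a mixture, so I will park those and count partial formulas separately.

Any recurring alternative then gets two tests, both including its references and undisputed Montevideo. Does the group join the alternative in a tree of the contested locus, whether fliC, fljB or rfb? Does it also separate by cgMLST allele profiles and by gene content? If both support my calls, it leaves the population, whatever name cgMLST borrows from its nearest reference.

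Distance alone will not do, since serovars can be polyphyletic. I will flag those cases as unresolved, analyse with and without them, and seek antiserum confirmation where cultures exist.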